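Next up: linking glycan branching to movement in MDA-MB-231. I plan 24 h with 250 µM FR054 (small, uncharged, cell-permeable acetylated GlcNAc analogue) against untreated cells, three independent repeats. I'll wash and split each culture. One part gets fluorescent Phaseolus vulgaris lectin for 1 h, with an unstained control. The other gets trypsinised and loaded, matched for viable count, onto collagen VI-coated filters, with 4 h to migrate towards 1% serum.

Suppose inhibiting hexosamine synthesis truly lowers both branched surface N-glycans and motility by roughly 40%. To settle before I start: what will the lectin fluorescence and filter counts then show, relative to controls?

Both readouts depend on the cell surface, so could FR054 alter them by sticking to glycosaminoglycans? That would need binding strong enough to survive washing. A small, uncharged sugar has neither the positive charge nor the multiple contacts to hold on to those anionic chains, and free compound is removed before either assay. The reduced branching should persist, since rebuilding surface glycoproteins takes many hours, and matching viable counts keeps cell loss out of the migration comparison. After subtracting the unstained signal, lectin fluorescence should be roughly 60% of control, and the filters should show roughly 60 migrated cells for every 100 in the untreated group.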